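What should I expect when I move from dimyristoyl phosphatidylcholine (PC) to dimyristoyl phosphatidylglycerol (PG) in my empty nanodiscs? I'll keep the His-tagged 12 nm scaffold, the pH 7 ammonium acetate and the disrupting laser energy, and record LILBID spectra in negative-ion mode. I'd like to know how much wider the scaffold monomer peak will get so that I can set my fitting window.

Best answer. You're assuming that more ways to bond means more molecules left attached. That needn't follow when the binding partner faces mostly a different part of the molecule. The scaffold sits against the tails, which may explain why PG's charge and hydroxyls buy it nothing. If you expect broadening, you could mistake a good preparation for one short of lipid.

Your peak should actually narrow. Anionic headgroups don't boost retention, and with dioleoyl chains PC, PG and phosphatidylserine are essentially tied. With dimyristoyl chains, PC stays near twenty lipids per monomer while PG drops to a little over half that. This drop is an empirical finding, which tail contact alone wouldn't predict. Keep your existing window, check both preparations by size exclusion, and expect the width in excess of bare scaffold to be nearly halved.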